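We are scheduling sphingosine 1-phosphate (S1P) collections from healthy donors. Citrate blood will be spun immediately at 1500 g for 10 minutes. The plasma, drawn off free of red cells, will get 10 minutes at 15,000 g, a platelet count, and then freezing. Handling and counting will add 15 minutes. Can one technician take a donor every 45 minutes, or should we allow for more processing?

Platelets bursting in the freezer would be the common concern, but you remove them beforehand.

Your second spin does resemble cases where overdoing a clean-up brings contamination back. Spinning citrate blood at 2000 g or more for 20 minutes can nudge S1P upward, possibly because compacted red cells release it. Evidence from different laboratories is mixed, so check paired samples if you ever treat whole blood that way.

Such release needs red cells in the tube, though. Yours experience only the moderate spin and are gone before the fast one, which can remove over 99.9% of the remaining platelets.

Keep both spins and your routine count. They take 35 minutes with handling, so book donors 45 minutes apart as planned.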